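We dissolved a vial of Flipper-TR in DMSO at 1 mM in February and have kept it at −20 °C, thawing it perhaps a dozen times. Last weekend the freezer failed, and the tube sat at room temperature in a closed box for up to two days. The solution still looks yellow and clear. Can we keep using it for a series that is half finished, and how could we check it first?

Yes, it is very probably fine. Two days in the dark at room temperature is unlikely to harm it much. Age and repeated opening matter more, because DMSO absorbs water and the supplier's guidance for frozen solutions is about three months. Colour won't reveal partial degradation, so run one check before continuing.

- Warm the closed tube, mix it, spin briefly and look for a pellet.
- Stain two dishes of control cells at your usual concentration, with the same medium, temperature and laser settings as before.
- Compare brightness and lifetime with your earlier controls. You want clean membrane staining and values within your normal day-to-day range.
- Add a hyperosmotic shock, such as an extra 250 to 500 mM sucrose, and confirm that the lifetime falls within minutes.

If it passes, carry on. Slight dimming with an unchanged lifetime is acceptable, and you can simply acquire for longer. If you see particles, much weaker staining or shifted lifetimes, switch to a new vial in anhydrous DMSO. Comparing old and new stocks on the same day will then show whether the dye or the cells changed.

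Either way, keep controls in every remaining session and analyse differences from them, so that a stock change won't cost you the first half. Split what is left into single-use aliquots, stored dark with desiccant.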